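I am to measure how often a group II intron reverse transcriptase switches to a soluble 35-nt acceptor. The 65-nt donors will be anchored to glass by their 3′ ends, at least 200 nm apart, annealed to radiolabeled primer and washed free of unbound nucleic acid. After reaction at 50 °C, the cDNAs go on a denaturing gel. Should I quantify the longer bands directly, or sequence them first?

I would be naming products by size, which misleads whenever something else can reach the same size. In solution, that happens: this enzyme jumps into other donors, even blocked ones, and spare primer can apparently start at template ends. Those bands need sequencing before anyone credits them to the acceptor.

But those routes require a second donor within reach, or free primer. My donors are a few tens of nanometres long at full stretch and cannot touch their neighbours, and the wash removes loose donor and primer. An enzyme finishing its copy has only acceptor to move to.

I'll quantify directly. I will divide the longer-product signal by itself plus the completed, unswitched signal, counting the band with a few non-templated additions as unswitched.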